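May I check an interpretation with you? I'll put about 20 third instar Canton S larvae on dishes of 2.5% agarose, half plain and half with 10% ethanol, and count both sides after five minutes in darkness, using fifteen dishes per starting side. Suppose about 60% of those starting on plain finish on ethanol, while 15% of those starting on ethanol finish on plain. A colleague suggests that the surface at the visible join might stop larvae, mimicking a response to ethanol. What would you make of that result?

Let's draw what a troublesome join would do by itself. It would keep larvae wherever they started, so we'd see similarly low crossing in both directions. That could explain the 15% leaving ethanol, but 60% get across the same kind of join from plain. If we average the starting sides, we have 60% and 85% finishing on ethanol, or about 73%, against 50% for a neutral barrier.

That cancellation assumes the join is equally passable both ways. If we always pour the ethanol half second, we could leave a step that favours one direction. However, it would have to produce a roughly fourfold asymmetry consistently across dishes. Third instars readily crawl over small irregularities, and both halves are firm 2.5% agarose, so a reasonably flush seam is unlikely to do that. Plain-versus-plain dishes poured in the same order would check it if there is an obvious ledge.

We might also wonder whether ethanol traps larvae by sedating them, which wouldn't cancel either. They would have to lose much of their mobility early in the five minutes, which is unlikely from simply crawling on 10% ethanol agarose.

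We should read this as a real preference for the ethanol side, with a preference index of about +0.45 averaged over starting sides. The join may slow crossing and, together with the short test, help explain why starting position still matters. It doesn't explain why most larvae leave plain agarose while few leave ethanol.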